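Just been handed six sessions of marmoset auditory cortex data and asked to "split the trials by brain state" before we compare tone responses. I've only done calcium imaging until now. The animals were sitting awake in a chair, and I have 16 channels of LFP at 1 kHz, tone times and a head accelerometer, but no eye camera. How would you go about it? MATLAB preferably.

I'd split on prestimulus low-frequency LFP power, treating movement separately. Strong slow activity generally means a synchronized, less aroused cortex.

1. Plot each session's spectrogram above the accelerometer trace, and discard bad channels and clipped trials.
2. Take the second before each tone, shortening it if it includes the previous response. Cut it from the raw data so that filtering can't leak the response backward.
3. Label trials as moving if accelerometer variability in that window clearly exceeds the resting level, starting at the median plus 3 median absolute deviations.
4. With x as a samples-by-channels segment, run `[p,f] = pwelch(detrend(x),500,250,1000,1000);` and then `s = median(log10(sum(p(f>=2 & f<=10,:))./sum(p(f>=30 & f<=45,:))));` to get one score per trial.
5. Split the still trials into thirds within each session, and compare the top (synchronized) with the bottom (desynchronized). Inspect ten raw traces from each to check that they look different.
6. Match tone frequencies and levels between groups, and check that the split isn't simply early versus late trials.

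If you have fewer than about 20 trials per tone per group, regress on the continuous score instead. Also run the comparison at tone-free times, since sorting on LFP can itself create differences.

Marmosets do doze in the chair, so flag long, motionless stretches of large slow waves. Without an eye camera, label the groups by synchrony rather than as asleep or alert.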